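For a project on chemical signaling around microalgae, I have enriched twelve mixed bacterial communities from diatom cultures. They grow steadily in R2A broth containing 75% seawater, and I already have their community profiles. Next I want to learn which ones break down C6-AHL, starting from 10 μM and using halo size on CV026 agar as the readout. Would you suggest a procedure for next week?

The usual approach is to spike AHL into the growing culture and test the liquid a day later, but seawater R2A can erase the CV026 response even when sterile. All twelve communities could appear to degrade the signal regardless of their members. Whether this reflects alkaline ring opening or interference with the reporter is unresolved, so pH adjustment alone cannot be trusted. The essential change is to let the cells meet the AHL in phosphate-buffered saline (PBS).

Begin with a cell-free rehearsal. Shake 10 μM C6-AHL in PBS and in your R2A for 24 hours at 30°C, then plate both. PBS must give a strong halo. You can skip the transfer only if your medium does too.

Grow the communities in R2A until cloudy. Centrifuge 0.5 mL portions for 5 minutes at 7,000 × g, discard all the broth, and wash once in PBS. Take up each pellet in 0.5 mL of 1× PBS containing 10 μM C6-AHL. Incubate overnight, for at most 24 hours, at 30°C and 150 rpm, treating cell-free PBS with and without AHL identically. Make sure the pH finishes below 7.5.

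Remove the cells by centrifugation. Dispense equal volumes into 6 mm wells in LB plates topped with 5 mL of 0.7% soft agar carrying a 1:100 dilution of overnight CV026. After 24 hours at 30°C, compare the halos with the incubated AHL control, which must be plainly purple.

For communities that shrink the halo, test cells heated to 100°C for 15 minutes. If those also work, consider adsorption or heat-stable activity. Verify depletion by LC-MS of ethyl acetate extracts, taking percent loss as 100 × (1 − sample signal / incubated control signal).

Describe the others as having no detected activity, since the transfer discards secreted enzymes and may stress salt-dependent members.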